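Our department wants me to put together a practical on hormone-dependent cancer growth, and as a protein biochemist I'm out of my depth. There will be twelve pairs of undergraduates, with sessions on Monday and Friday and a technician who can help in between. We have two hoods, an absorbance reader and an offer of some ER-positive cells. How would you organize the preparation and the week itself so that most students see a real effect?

I'd have students treat ready-plated cells on Monday and stain with crystal violet on Friday. Four days is short, so have the technician prepare the cells and rehearse the exact schedule a month ahead, aiming for at least a 1.5-fold effect.

- Ask for MCF-7 or T47D with a recently demonstrated estradiol response. Allow three weeks for expansion, and reserve one serum lot.
- On the preceding Monday, switch to phenol red-free medium with 5% charcoal-stripped serum and no insulin, changing it on Wednesday.
- On Friday, seed 3,000 cells per well in that medium, one 96-well plate per pair plus spares, with PBS in the outer wells.
- On Monday, pairs apply vehicle, 1 nM estradiol, and estradiol plus 100 nM fulvestrant, a receptor antagonist, with six wells each and matched solvent. Twenty-minute hood slots get everyone through in two hours. Supply ready-diluted solutions.
- On Wednesday, the technician renews the treatments.
- On Friday, students fix with methanol, stain with 0.1% crystal violet for 20 minutes, wash, dry, dissolve in 10% acetic acid and read at 590 nm.

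If the rehearsal effect is small, have the technician start treatment three days earlier and let students do Monday's refeed. Keep fixed rehearsal plates as backups and pool the class data, so everyone has something to analyze.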